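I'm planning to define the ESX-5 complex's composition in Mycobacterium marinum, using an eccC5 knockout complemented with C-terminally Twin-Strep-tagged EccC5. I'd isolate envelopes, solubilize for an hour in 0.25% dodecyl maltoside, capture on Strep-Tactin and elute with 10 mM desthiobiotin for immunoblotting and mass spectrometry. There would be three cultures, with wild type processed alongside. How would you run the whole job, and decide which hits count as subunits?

Strep-Tactin captures tagged EccC5 with whatever stays attached in mild detergent, and desthiobiotin releases it gently. Mycobacterial biotinylated proteins can bind too, but they'll appear equally in wild type, so they won't mislead you.

I'd first confirm that the tagged copy restores PE_PGRS secretion. Then solubilize cold, clear by ultracentrifugation, capture, wash and elute, following the fractions by immunoblot. Run quantitative mass spectrometry on all six eluates, plus blue native PAGE. Count as subunits proteins strongly enriched in all three cultures, reasonably abundant relative to EccC5, and comigrating with it. I'd expect EccB5, EccC5, EccD5 and EccE5 as the stable core, with loosely attached MycP5 scarce or absent. Confirm newcomers by reciprocal pull-down.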